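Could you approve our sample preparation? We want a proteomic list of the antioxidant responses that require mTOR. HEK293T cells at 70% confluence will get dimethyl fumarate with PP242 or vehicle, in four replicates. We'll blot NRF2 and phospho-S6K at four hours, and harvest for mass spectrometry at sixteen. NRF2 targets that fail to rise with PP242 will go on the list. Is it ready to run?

Not quite. Every entry would rest on what one compound removes. Inhibitors often reach relatives of their target, and if a relative affects the measurement, both effects end up under one name. In bacteria, aminooxyacetate is meant to stop hydrogen sulfide production, yet can increase its release, probably by also inhibiting related enzymes that consume it.

Should PP242 hit something else that NRF2 needs, your list would fill with proteins wrongly labelled mTOR-dependent. Losing phospho-S6K wouldn't expose this, and neither would replication.

In HEK293T cells, PP242 can indeed prevent NRF2 induction when Torin1, rapamycin and starvation do not, which probably reflects an off-target action. NRF2's rapid turnover doesn't mean that its accumulation requires mTORC1. Labs differ on this, so pilot it with your activator.

Compare vehicle, PP242, 250 nM Torin1, 20–100 nM rapamycin and starvation, each with and without four hours of dimethyl fumarate. Titrate PP242 and Torin1 to equal suppression of phospho-S6K and phospho-4E-BP1. If only PP242 blocks induction, prepare your samples with Torin1 instead. If both do, mTOR is plausible and merits genetic confirmation. Repeat the comparison at sixteen hours, since prolonged inhibition may behave differently.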